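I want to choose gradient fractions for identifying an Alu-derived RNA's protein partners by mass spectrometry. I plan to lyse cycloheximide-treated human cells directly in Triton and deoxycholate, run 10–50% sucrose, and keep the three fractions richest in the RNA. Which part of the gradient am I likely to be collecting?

Consider what your complex goes through before you locate it. Extraction dilutes the partners, and sedimentation pulls them away from each other whenever they let go, so only durable assemblies arrive whole. Photosynthesis researchers meet a related problem: treating cyanobacterial membranes with EDTA to remove part of one enzyme also detaches their loosely held light-collecting antennae.

Your RNA could leave ribosomes just as easily. You will probably collect light fractions, and your partner list could omit the ribosome altogether, however good the absorbance trace looks.

Before choosing, run a fixation series. Holding a labile RNA on ribosomes can take much more than the customary mild treatment, around 2% formaldehyde for 10 minutes at room temperature. Quench with 100 mM glycine and sonicate in lysis buffer on ice, five times for 10 seconds; fixed polysomes tolerate this. Compare 0, 0.5, 1, 2% and something higher. Don't retreat because peaks widen. Pick your fractions at the dose where the RNA's share at 40S and beyond stops rising, or the highest that lyses well.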